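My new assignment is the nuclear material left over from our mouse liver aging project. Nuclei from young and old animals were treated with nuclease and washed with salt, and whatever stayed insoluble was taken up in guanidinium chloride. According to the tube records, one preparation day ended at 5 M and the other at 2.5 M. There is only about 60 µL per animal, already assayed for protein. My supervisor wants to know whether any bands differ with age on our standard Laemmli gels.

My instinct is to precipitate everything first, since guanidinium and dodecyl sulfate form an insoluble salt and the extra ions spoil stacking. But that would spend time and scarce material on a cleanup I may not need. Extracts at around 3 M can resolve even when the wells turn white. Presumably enough protein moves into the gel early, and my job is to clear away what remains at the right moment.

The two batches cannot go side by side as they are, because a salt difference could distort the comparison. With V for volume and C for molarity, the water to add to the stronger batch is V(C/3 − 1), so 15 µL at 5 M takes 10 µL. The 8 M stock to add to the weaker batch is V(3 − C)/5, so 20 µL at 2.5 M takes 2 µL. Those dilutions are quite different, and I must correct for them when equalizing protein.

Next, each 16 µL of adjusted sample gets 4 µL of 5× Laemmli buffer. I'll have the tank ready before boiling so that the tubes don't sit around precipitating.

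After loading, I'll set 80 V and stay to watch. Solid in the wells is only half of my signal. The dye must also have moved into the stacking gel, or I could rinse away the protein. Once both have happened, I'll turn off the supply, flush the wells clear, and swap the buffer in the gel compartment for fresh. Then I can run to the end normally and stain with Coomassie.

Before reading anything into age, I want even lanes and crisp bands at all sizes. For warped lanes, I'll recheck molarities and load less volume. For pale ones, I'll confirm the input and delay the flush slightly. If neither helps, or an extract is too dilute, I'll use ethanol precipitation after all.

This approach is only lightly tested, so I won't assume full recovery. Spacing a known mixture far apart, with and without guanidinium, will show me any obvious loss or shift.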